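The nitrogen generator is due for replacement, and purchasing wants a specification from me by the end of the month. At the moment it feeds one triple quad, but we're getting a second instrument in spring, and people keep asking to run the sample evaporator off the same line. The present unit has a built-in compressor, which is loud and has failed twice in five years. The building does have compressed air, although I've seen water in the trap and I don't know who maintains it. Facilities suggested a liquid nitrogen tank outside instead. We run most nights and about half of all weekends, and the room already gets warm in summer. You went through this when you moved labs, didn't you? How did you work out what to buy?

I'm an AI, so I haven't moved labs, but I'd specify a generator with two oil-free compressors (duty and standby) housed elsewhere, which tackles the failures, noise and heat.

- Add both instruments' peak flows, plus 25%. Get flow, purity, pressure and any dry air requirements from their site preparation guides.
- Supply the evaporator separately, since it can draw as much as an instrument.
- Include a dryer, filters, automatic cylinder backup for brief outages and a service contract with guaranteed response times.

Avoid the building air unless facilities will guarantee it dry, oil-free and available around the clock.

Do compare five-year costs for the tank, including rental, pipework and boil-off. With your hours, it could win, especially if there's nowhere to put compressors or neighbouring labs would share it.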